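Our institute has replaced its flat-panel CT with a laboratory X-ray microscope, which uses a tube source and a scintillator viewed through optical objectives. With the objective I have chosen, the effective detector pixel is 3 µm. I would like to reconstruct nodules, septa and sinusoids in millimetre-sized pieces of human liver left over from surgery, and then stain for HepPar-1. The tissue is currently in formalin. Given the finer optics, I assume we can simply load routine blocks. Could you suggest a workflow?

Your objectives improve sampling, but the tube still has far less flux and coherence than a synchrotron, and wax-filled spaces still differ only modestly from the tissue around them. Routine blocks may therefore show little.

Begin by testing paraffin under favourable conditions, keeping most tissue in fixative. Use a slender core, acquire for many hours, and include both drift correction and phase retrieval. Some laboratories obtain cellular detail this way and others do not, and an instrument that performs well on lung can disappoint on liver. Stained sections from the scanned core will tell you where yours stands. Stay with wax if the structures you need are visible.

Should they remain faint, freeze-dry unstained pieces. This raises the estimated density step at a protein boundary from 0.45 to 1.35 g/cm³. Rehearse on spare material to set the acid concentration, durations and scan parameters, and make sure ethanol is permitted in your dryer.

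After formaldehyde fixation, acidify with acetic acid. Wash with phosphate-buffered saline and then ultrapure water to clear the salts. Dehydrate in ethanol, snap-freeze, and lyophilise to a steady mass. Immobilise the piece in a dry, capped holder with thin walls, keeping its pores clear of wax and glue.

Image it dry, aiming for several voxels per sinusoid width. Your voxel size is 3 µm × R1/(R1 + R2), so placing the source 12 mm from the sample (R1) and the detector 24 mm behind it (R2) gives 1 µm. Accept the settings when sinusoids can be tracked between slices. Afterwards, rehydrate, embed in paraffin, section and stain, aligning on vessels with allowance for deformation.

Plan for largely preserved architecture at about two-thirds of the original length, or roughly 30% of the volume. Measure that change and look for cracking and ice damage. HepPar-1 staining can survive, but the evidence is limited, so run a conventionally processed adjacent piece alongside.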